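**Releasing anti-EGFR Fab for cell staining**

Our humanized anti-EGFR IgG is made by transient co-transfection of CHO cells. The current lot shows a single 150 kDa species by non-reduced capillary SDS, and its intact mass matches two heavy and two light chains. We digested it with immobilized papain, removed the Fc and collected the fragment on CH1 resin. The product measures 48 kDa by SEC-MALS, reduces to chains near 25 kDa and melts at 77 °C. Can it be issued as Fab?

1. Check where the fragment came from. During co-expression, some humanized heavy chains are secreted as homodimers, and their VH-CH1 versions mimic Fab in all these assays. This fragment was cut from verified pure IgG, so each heavy chain already had a light-chain partner.
2. Accept the results as showing Fab. Digestion preserves that pairing, so no further pairing test is needed.
3. Inspect the existing gel and SEC trace as usual, because digests can leave IgG or Fc behind.
4. If both are clean, measure A280, aliquot and issue the lot.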